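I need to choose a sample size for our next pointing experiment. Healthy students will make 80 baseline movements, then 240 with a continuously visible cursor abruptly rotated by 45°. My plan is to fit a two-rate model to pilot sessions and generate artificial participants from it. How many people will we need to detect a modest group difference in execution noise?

My artificial participants need realistic scatter. Real variance climbs during adaptation, which fixed noise terms miss. Group-mean lag-one autocovariance climbs at onset too, favoring planning noise as the source. So I'll try fast planning variance s² + κ²(m² + P), fitting κ and the shared constant s², with fast-state mean m and variance P propagated from model and schedule alone. Recent error could be the driver instead, so that version gets fitted too. I'll overlay predictions on both group-averaged residual curves, using 21-trial windows, and simulate from a model that tracks both.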